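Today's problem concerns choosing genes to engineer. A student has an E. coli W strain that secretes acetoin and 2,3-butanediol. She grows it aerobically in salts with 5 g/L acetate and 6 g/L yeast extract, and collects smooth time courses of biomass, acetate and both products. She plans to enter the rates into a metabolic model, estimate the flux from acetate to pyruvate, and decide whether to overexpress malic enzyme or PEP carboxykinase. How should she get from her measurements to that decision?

Notice that her flask holds more yeast extract than acetate. Its amino acids can reach pyruvate too, and at that dose they can account for almost all the diol. Her model could assign a flux to a route that barely contributes.

You might suggest leaving acetate out and subtracting. She should, but if almost nothing remains, she still has no conversion to model. She needs a culture that really makes diol from acetate.

So first she changes to well-buffered mineral medium with trace metals, 5 g/L acetate and 0.88 g/L aspartate, given once. Each liter also receives 4.5 mg thiamine, 7.5 mg nicotinic acid, 6.8 mg pantothenate, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate.

Second, she compares her strain with one lacking ldhA and adhE. You know those as fermentation genes, but the deletion host is the better starting bet even in air.

Third, she passages twice in the new medium, washes exponential cells, and starts them at OD600 0.5 and 30°C.

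Fourth, she runs an aspartate series that includes zero, each level with and without acetate, and keeps the lowest that sustains net production. Net yield is the difference in acetoin plus butanediol between those partners, divided by acetate consumed. Think of about 0.05 g/g in flasks, with 0.37 as the theoretical limit.

Fifth, she confirms that twice the aspartate lifts the background without changing net output, and that production outlasts the aspartate. For more signal, she can use a reactor at pH 7, topping up only acetate to 4 g/L.

Now she fits her model, using rates measured after aspartate runs out. Those rates alone will not separate her two parallel routes, so she should test both overexpression strains in this medium. And remember that the recipe rests on few strains and no tracer evidence. Feeding carbon-13 acetate would let her check the source herself.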